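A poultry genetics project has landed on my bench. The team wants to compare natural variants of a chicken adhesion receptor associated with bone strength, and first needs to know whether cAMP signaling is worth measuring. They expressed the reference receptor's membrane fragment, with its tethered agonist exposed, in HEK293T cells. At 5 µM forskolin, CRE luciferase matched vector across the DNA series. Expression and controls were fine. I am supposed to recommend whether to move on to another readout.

Moving on now could discard two real activities. Gs raises cAMP and Gi lowers it, and a fragment engaging both can look silent at an intermediate level of cyclase stimulation. More DNA feeds both, so neither the titration nor spare reporter range settles this. I need to shift the background and separate the pathways.

1. I will calibrate forskolin in every line I use, since the same concentration can give quite different backgrounds.

2. I will titrate the fragment at zero, submaximal and high forskolin, trying 0, 5 and 50 µM first. Fold response is fragment luminescence over vector luminescence, with line, total DNA and treatment matched. Values above one at zero and below one at high forskolin would suggest both pathways.

3. At the submaximal concentration, I will uncouple Gi/o with pertussis toxin, remembering that it spares Gz. An upward shift would support Gi/o, and a dose-dependent rise past treated vector would point to Gs.

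4. I will run Gαs/olf knockouts beside their parent line. Losing stimulation would support Gs, and gaining suppression would support Gi. The knockout may lose most of its forskolin response, in which case I will supply a C-terminally truncated Gαs that assists cyclase without coupling to receptors.

5. I will verify both manipulations with established constitutive Gs and Gi receptors, then confirm any coupling by G-protein dissociation BRET, looking for a lower acceptor/donor ratio. I will also test whether deleting the first three tethered-agonist residues removes activity at similar surface expression, including with Gi blocked.

Evidence for the forskolin reversal is thin, so I will lean hardest on steps 3 and 4. If nothing moves anywhere and the controls behave, I will report no detectable constitutive Gs or Gi activity and recommend another readout. Gq, G12/13, ligand responses and coupling in chicken bone would remain open.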